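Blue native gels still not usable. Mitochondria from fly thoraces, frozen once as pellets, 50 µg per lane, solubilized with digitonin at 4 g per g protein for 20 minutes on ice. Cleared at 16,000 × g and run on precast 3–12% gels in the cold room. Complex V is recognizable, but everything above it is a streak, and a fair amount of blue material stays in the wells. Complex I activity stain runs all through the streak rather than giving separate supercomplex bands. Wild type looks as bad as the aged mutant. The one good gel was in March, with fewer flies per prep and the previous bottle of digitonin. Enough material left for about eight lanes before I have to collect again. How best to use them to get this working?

My best bet is too little effective digitonin, since both the bottle and prep size changed. Next come carryover of cuticle and myofibrils, then overloading.

1. Pool your wild type and remeasure protein. Make fresh 5% high-purity digitonin, dissolve at 95°C and cool.
2. Use four lanes to compare the current bottle with another lot, each at 4 and 8 g/g. Solubilize 50 µg each, clear at 20,000 × g for 30 minutes, and load half, avoiding the pellet. Add G-250 at a quarter of the detergent mass.
3. Run one lane with DDM at 2 g/g, which should give sharp individual complex I.

Save the rest to confirm the winner. If even DDM streaks, collect fresh mitochondria at the March scale, homogenize gently, repeat the slow spin and solubilize unfrozen.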